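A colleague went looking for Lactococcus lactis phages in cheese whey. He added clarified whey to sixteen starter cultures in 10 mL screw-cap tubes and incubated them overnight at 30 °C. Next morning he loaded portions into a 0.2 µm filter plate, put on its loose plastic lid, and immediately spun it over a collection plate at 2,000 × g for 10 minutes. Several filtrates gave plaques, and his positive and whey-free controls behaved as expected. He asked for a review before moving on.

The work is sound, and he can proceed. A loose lid on a filter plate deserves attention when the enrichment itself takes place there, with the membranes resting on a sample for hours or days. Such wells lose liquid that the reservoir fails to restore, so broth gives less phage and soft agar may give none. They need adhesive PCR film on every rim.

His enrichment took place in capped tubes. The phages had already multiplied before they reached the plate, which served only to remove cells. Ten minutes allows negligible evaporation, and liquid passing down through the membrane is the purpose of the spin. The ordinary lid was appropriate, and repeating the work with film would gain nothing.

He should pick a well-separated plaque from each positive culture, purify it through about three rounds of plating on the same starter, and prepare and titre a stock. The other starters can be reported as having no phage detected in this batch of whey under the conditions used.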